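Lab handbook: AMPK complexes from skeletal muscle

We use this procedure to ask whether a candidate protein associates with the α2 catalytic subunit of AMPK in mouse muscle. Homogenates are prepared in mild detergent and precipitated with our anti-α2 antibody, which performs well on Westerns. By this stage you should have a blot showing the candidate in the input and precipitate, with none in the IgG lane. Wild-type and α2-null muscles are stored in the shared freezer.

1. Align the antibody's target region with α1, and obtain an α1-selective blotting antibody. Good Western performance does not exclude capture of native α1 and its partners, and IgG only measures stickiness.
2. Precipitate from wild-type and α2-null muscle under identical conditions. This is the essential step, because whatever comes down from the null tissue cannot have arrived on α2. Knockdown leaves residual bait and is harder to interpret.
3. Probe every input, IgG and IP sample for the candidate, α2 and α1. Run duplicate membranes, as the subunits are nearly the same size.
4. Keep the α1 blot even when its input band is invisible, since beads can concentrate a scarce protein.
5. Compare α1 between the inputs. Compensation in null muscle can make cross-capture look worse than it normally is.
6. Record recovery as α2-dependent if the null precipitate lacks both α1 and the candidate although the tissue retains them. If both exceed IgG, record the subunit as unresolved, because either or both could be involved.
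7. Retest unresolved candidates with an antibody that passes the null-tissue IP. Check each antibody yourself, as it is unclear how common cross-capture is.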